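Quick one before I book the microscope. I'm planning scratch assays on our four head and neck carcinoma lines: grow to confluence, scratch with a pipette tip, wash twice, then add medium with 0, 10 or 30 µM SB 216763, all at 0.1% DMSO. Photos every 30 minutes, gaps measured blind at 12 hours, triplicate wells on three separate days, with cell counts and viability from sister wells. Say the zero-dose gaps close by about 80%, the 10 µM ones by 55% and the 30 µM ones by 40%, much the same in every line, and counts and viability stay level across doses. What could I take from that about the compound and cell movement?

A gap can close more slowly because cells move less or because there are fewer of them, so I would first think about growth and toxicity. Over 12 hours, cells with a doubling time of roughly a day or more increase by at most about 40%, and usually much less at confluence. For lost division or cell death to halve closure, you would expect a visible difference in your sister wells. Level counts and viability make that explanation unlikely, and the time-lapse will show any rounding or detachment confined to the wound edge.

DMSO can also affect cell behaviour, but every well gets the same 0.1%, including the zero dose. That concentration is generally well tolerated, and a constant amount of solvent cannot by itself generate a graded response. It would have to interact strongly with the compound in all four lines to mislead you, which there is little reason to expect.

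The remaining question is how far to attribute the effect to GSK-3, the intended target. Slower migration fits the roles of GSK-3 in polarity and adhesion turnover, and 10 µM is a usual concentration in cells. Other kinases could contribute, though, particularly at 30 µM. That limits a claim about mechanism without weakening one about the compound.

With those results, you could conclude that SB 216763 slows collective migration in a dose-dependent way in all four lines, without detectable loss of cell number or viability. Relative to vehicle, closure at 12 hours would be down by about 30% at 10 µM and 50% at 30 µM. Your movies should help show whether the cells are slower or less well directed. Naming GSK-3 as the cause would take an unrelated inhibitor or a knockdown, and invasion would need its own assay. Go ahead and book the microscope.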